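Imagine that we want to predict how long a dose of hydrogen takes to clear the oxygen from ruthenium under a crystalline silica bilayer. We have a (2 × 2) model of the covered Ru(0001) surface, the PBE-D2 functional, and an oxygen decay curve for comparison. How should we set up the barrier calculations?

We set them up twice. First let the film relax completely. Then lock every film atom's x and y where they sit before reaction, leaving its height free. Locking raises the OH + H barrier by roughly 0.7 eV, so either setup alone conceals a choice.

Does the oxygen then vanish more slowly? Not necessarily, because another step may set the pace. Put both sets of barriers into the kinetics, including hydrogen coming through the film and water leaving. If the clearing times agree, keep one setup and quote the barrier spread. If they change your conclusion, report both in full.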